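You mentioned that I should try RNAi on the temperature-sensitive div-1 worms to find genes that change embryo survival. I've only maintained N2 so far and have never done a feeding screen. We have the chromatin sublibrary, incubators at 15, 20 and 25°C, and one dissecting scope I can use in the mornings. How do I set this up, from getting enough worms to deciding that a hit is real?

I'd feed at a temperature where div-1 is only partly lethal and compare hatching with empty vector. Finding that temperature comes first.

1. Maintain the strain at 15°C and freeze some early. Measure hatching on empty-vector HT115 at 15, 20 and 25°C. Aim for 70 to 90% to find enhancers, or under about 5% for suppressors. If none fits, reset one incubator to an intermediate temperature.

2. Bleach four or five 9 cm plates of gravid adults and hatch the eggs in M9 at 15°C for about a day and a half. That gives thousands of synchronous L1s.

3. Grow clones overnight at 37°C in LB with 100 µg/ml ampicillin. Seed about 50 µl per well on 12-well NGM plates containing 1 mM IPTG and 25 µg/ml carbenicillin, and induce overnight at room temperature.

4. Add about 15 L1s per well, grow to L4 at 15°C (roughly three days), then shift to your test temperature. Run duplicates, with N2 alongside. Every batch needs empty vector and an embryonic lethal control such as pos-1.

5. The next morning, move three adults to a fresh well of the same clone. Remove them a day later, and count larvae and unhatched eggs the morning after that, allowing two days at 15°C. Aim for at least 50 embryos.

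Pilot a dozen clones, then do 20 to 30 per batch to fit your mornings. Score roughly at first and save exact counts for candidates. Many chromatin clones cause sterility or arrest when fed from L1, so record those separately and repeat them from L4 or diluted with empty-vector bacteria.

Believe a hit when it repeats in three independent experiments, scored blind, and the insert sequence is right. An enhancer must reduce survival below the product of the two separate effects, so 80% for div-1 and 90% for RNAi in N2 predicts 72%. Confirm the best with a non-overlapping clone or a mutant, and test an unrelated ts strain for specificity.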